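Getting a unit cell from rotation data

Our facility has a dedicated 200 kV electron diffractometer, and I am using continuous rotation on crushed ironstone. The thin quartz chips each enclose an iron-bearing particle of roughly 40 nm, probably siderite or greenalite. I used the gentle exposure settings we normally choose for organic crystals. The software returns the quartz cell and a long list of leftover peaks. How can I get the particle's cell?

Best answer: Those gentle settings preserve the quartz, which you need to make glassy. Your leftovers include beams diffracted by both crystals, at g(particle) ± g(quartz), so they will not fit one cell.

Both candidates outlast quartz under the beam, although this is only a practical observation, so try an expendable chip. Save a starting frame, then illuminate all the quartz your sweep will sample until its spots vanish while the particle's remain unmoved. Now collect the rotation series. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å. Greenalite needs its roughly 23 Å superlattice alongside 7.2 Å.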